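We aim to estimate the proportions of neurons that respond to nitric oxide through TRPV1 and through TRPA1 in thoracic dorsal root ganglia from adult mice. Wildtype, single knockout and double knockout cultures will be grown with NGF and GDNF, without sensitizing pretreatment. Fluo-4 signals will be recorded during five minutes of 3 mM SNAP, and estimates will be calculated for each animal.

Conventionally, a channel's contribution is the wildtype response minus the knockout response, but this would inflate the TRPV1 estimate. TRPV1 deletion reduces slow, TRPA1-mediated SNAP responders from roughly a quarter of neurons to background, although most persist under acute TRPV1 inhibition. Preserved mustard oil responses do not exclude this loss.

The primary analysis will therefore include wildtype cultures receiving 1 µM BCTC, with a three-minute lead before SNAP. Responses will be split into fast and slow at an onset of about one minute. Published outcomes vary between laboratories using different agonists, so an initial run will compare untreated wildtype, BCTC-treated wildtype and TRPV1 knockout cells for both peak amplitude and responding fraction.

Blockade will be accepted if BCTC abolishes capsaicin responses and if adding 100 µM AP-18 lowers SNAP responses to the double knockout level.

Knockout subtraction will be retained for components on which inhibition and deletion agree in both endpoints. Slow responses that resist BCTC and are removed by AP-18 will be assigned to TRPA1, even when TRPV1 knockouts lack them.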